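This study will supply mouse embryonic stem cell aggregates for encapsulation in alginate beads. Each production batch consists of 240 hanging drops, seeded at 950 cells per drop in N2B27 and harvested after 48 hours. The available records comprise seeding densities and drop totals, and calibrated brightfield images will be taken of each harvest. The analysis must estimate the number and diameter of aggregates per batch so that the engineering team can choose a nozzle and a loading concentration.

We will estimate yield as 240 × k × the fraction recovered, where k is the mean aggregate count in about ten intact drops photographed just before harvest. N2B27 drops typically contain multiple aggregates of differing sizes, so importing the single-aggregate expectation from serum/LIF drops or round-bottomed wells would understate number and overstate diameter and uniformity. Because supporting evidence is limited, k will be measured for each batch. Nozzle selection will use the complete diameter distribution, including small aggregates. Harvests well below prediction will be reviewed for loss, fusion or excessive filtering.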